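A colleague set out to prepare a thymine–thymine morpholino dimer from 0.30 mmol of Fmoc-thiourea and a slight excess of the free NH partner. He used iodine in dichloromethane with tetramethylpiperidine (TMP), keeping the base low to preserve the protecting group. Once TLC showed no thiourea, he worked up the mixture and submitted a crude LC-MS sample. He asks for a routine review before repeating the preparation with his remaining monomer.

The preparation should be repeated with a different base. Limiting TMP addressed Fmoc loss but left a competing secondary amine in the flask. Steric bulk does not keep TMP away from the carbodiimide when the intended partner is a morpholino NH, and the resulting adducts are the leading side products. The thiourea spot disappears either way.

He should search the crude data for these neutral masses, where T is the thiourea and A is the amine. The dimer is T + A − 33.99 Da, the TMP adduct is T + 107.16 Da, and the urea is T − 15.98 Da. Any species lacking Fmoc is another 222.07 Da lighter.

For the repeat, he should use N-ethylmorpholine and stop restricting the base. This tertiary amine yields no stable guanidine, and in large excess it delivers more dimer with Fmoc retained. To 0.33 mmol of amine in 6–12 mL of dry dichloromethane, he should add 0.36 mmol of iodine, 3–6 mmol of N-ethylmorpholine and finally 0.30 mmol of thiourea at room temperature. The loading is only a guide, and small runs will show where extra base stops helping.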